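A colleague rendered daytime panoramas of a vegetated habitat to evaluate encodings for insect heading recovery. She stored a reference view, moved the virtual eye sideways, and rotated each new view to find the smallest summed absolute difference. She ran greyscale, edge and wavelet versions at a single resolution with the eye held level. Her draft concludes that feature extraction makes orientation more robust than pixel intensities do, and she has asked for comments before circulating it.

The conclusion needs one further control, which is pixel matching with the sky set to zero. Edge and wavelet-detail encodings do two things at once: they extract structure and they erase uniform sky. Raw greyscale retains the large brightness gap between sky and plants, which probably forces it to match close silhouettes, the least stable part of a displaced view. This handicap can decide the outcome. At 1°/px, pixels relieved of it can rise from around the bottom to tie with edges and pass wavelets.

She should export the renderer's sky mask and verify that it covers sky without taking bright ground. In the stored and current greyscale views alike, she should zero those pixels and preserve the rest. Because zero is not a tuned value, she must also confirm that sky and terrain now differ less. This becomes the principal baseline, with raw greyscale shown beside it. If an encoding beats only the raw version, sky handling is enough to deliver the gain and the claim should go.

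Next, all encodings need running at 0.5, 1, 2 and 4°/px. First-level vertical Haar detail magnitudes are a sensible start, with horizontal details worth trying at the coarse end. Wavelets may lead only at the finest setting, where remote vegetation generates strong coefficients. Blurring hands the influence back to close objects. Column sums of coefficient magnitude will reveal which objects matter.

For scoring, she should report the sideways distance at which a tenth of locations miss the true heading by more than 22.5°, then vary that angle to test the ranking.

Finally, she should add pitch and roll of 5° and 10°, and separately an obstruction. Strong pitch may favour wavelets. Sky-zeroed pixels are likely to withstand roll better than obstruction, and Canny edges may withstand obstruction yet collapse under mild pitch in coarse images. Support for these patterns is narrow, so other vegetation, dark skies and route following would each need fresh measurements.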